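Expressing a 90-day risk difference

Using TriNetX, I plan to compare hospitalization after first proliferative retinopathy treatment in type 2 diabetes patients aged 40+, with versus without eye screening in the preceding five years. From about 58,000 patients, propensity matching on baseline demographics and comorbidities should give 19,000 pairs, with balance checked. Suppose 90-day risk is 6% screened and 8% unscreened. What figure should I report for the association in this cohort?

With 19,000 patients per arm, your risks correspond to about 1,140 hospitalizations among screened patients and 1,520 among unscreened patients. That is 380 fewer, against a standard error of roughly 50, so events are plentiful and the difference is well beyond sampling noise.

I did wonder whether dropping 20,000 of the 58,000 patients could create the gap. One-to-one matching stops when the smaller group, or its supply of comparable partners, runs out, so losing a third is unremarkable. Selection uses baseline characteristics without seeing outcomes. To manufacture 380 events, it would have to leave one arm about a third riskier than the other, while your measured characteristics remained balanced, which is unlikely to result from matching itself. The excluded patients could have a different association, but they would need roughly a four-point difference in the opposite direction to cancel yours overall. Even that would leave the figure correct for the matched cohort.

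Follow-up can also run out when patients leave contributing health systems. Over only 90 days after a treatment that usually brings return visits, this should be modest. Erasing the gap would require missing a quarter of screened patients' admissions while capturing all those of unscreened patients, and there is little reason to expect that from the group with more prior contact.

Report an absolute 90-day risk difference of −2.0 percentage points, 6% screened versus 8% unscreened, with an approximate 95% confidence interval of −2.5 to −1.5. That is 20 fewer patients hospitalized per 1,000. Alongside it, give the risk ratio of 0.75, with an interval of roughly 0.70 to 0.81. Describe this as the association between prior screening and hospitalization in the matched cohort, without implying that screening itself prevented those admissions.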